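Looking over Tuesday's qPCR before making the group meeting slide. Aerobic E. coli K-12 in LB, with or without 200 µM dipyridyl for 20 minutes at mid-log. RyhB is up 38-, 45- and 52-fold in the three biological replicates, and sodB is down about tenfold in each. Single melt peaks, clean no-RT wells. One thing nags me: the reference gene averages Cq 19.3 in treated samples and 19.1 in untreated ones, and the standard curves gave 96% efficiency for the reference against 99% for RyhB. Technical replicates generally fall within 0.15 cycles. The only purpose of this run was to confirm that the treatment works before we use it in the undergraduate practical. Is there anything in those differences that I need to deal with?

No, neither difference needs any action, and the treatment clearly works. RyhB up about 45-fold with sodB down tenfold in all three replicates is just what you'd expect when dipyridyl relieves Fur repression.

The 0.2 cycle shift in the reference amounts to about 15%, close to your technical scatter and easily explained by RNA input or reverse transcription. Even if it were entirely a treatment effect, RyhB would still be up about 39-fold and sodB down about 11-fold. Efficiencies of 96% and 99% are both comfortably within the usual 90 to 110% range, and correcting for them would move your RyhB estimate by only about 3%, so ordinary ΔΔCq is fine.

For the slide, plot the three biological replicates as individual points on a log axis, with untreated set to 1, so that induction and repression are both easy to see. Put the dose, time and reference gene in the caption.

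For the practical, keep the same conditions and save aliquots of Tuesday's cDNA as a positive control and a backup for any group whose RNA prep fails.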